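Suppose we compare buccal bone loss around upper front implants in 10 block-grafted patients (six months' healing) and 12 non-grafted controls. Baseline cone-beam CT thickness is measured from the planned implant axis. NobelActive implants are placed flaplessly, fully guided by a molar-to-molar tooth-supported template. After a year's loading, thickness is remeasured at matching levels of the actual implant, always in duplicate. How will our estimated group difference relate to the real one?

Let's write down what we measure. Baseline thickness uses the planned implant and follow-up thickness uses the actual one, so apparent loss equals true loss plus any buccal displacement of the implant. When we subtract the groups, displacement common to both cancels. We are left with the real difference plus the difference in mean buccal displacement.

Could grafting change that displacement? A dense block might push the implant palatally, while a softer graft might let it drift buccally, and NobelActive implants can change direction during insertion. But after six months the graft should be incorporated, and both groups have the same implant, guided through drilling and insertion by a template seated on teeth across the arch. Most of the remaining error comes from scan registration, seating and sleeve play, which the groups share. Individual implants may stray buccolingually by roughly half a millimetre, but we would expect the systematic gap between groups to be nearer one or two tenths, as a rough estimate. That could disturb a very small difference, but would be unlikely to manufacture one of half a millimetre or more.

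Those individual deviations also add noise. With a standard deviation of roughly 0.4 mm and groups of 10 and 12, they contribute about 0.17 mm to the standard error of the difference. Duplicate readings won't remove that, because both use the same displaced implant.

Then we have metal artefact, which can hide some bone at follow-up only. With the same implants and scan settings it should largely cancel, unless one group has many plates too thin to resolve.

So we expect our estimate to approximate the real group difference, within a few tenths of a millimetre, without a substantial bias in a predictable direction. Each group's absolute loss is less trustworthy. If the difference turns out that small, we should superimpose the scans and remeasure baseline from the actual implant position before interpreting it.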